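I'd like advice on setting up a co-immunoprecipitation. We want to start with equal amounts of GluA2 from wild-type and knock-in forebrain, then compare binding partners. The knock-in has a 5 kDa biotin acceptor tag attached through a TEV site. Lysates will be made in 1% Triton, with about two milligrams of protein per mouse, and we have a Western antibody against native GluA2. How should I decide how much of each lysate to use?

Be careful about equalizing two different forms of something by their signals. If one form is under-detected, you compensate by adding more, and the adjustment creates the imbalance it was meant to remove.

Your knock-in receptor is such a form. Small as the tag is, it smears the GluA2 band and can make a normal level appear low, though the reason is unsettled. Matching untreated bands would lead you to add too much knock-in lysate, and the extra partners recovered could look like stronger binding.

Set the inputs from cleaved test samples instead. Keep cysteine-alkylating inhibitors out of the lysis buffer, and take two small aliquots from every lysate, including wild type, before any SDS or heating. Incubate one with TEV and the other without. Continue until the receptor has lost its tag signal and runs as one band near wild type. Blot all four conditions together, confirming that protease doesn't alter the wild-type signal, and calculate your volumes from the protease-treated lanes.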